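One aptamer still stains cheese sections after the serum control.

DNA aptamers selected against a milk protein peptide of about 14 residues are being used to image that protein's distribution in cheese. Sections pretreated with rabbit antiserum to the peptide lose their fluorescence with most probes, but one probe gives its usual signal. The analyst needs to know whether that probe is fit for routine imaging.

Do not reject it yet. It may bind another ingredient, but it may also bind a part of the peptide that the antibodies leave free. Extra serum cannot close such a gap.

1. Check first for simultaneous binding. Incubate washed, antiserum-loaded protein A beads for one hour with and without 3 µM peptide, and wash three times.
2. Add 1 µM probe for one hour, testing a blocked probe separately. Wash three times, elute with 0.15 M NaOH and neutralise with equimolar HCl.
3. Quantify replicates by calibrated qPCR, and divide copies with peptide by copies without. Enrichment of only the persistent probe supports a second epitope.
4. Stain with 250 nM probe pre-incubated with 12.5 µM recombinant target, keeping both present. Fluorescence should decrease for this probe but not for an unrelated one.
5. Confirm the target by antibody blot after a probe pull-down from cheese homogenate.

Retain the probe if the checks agree, and suspect off-target binding if they fail with sound controls. Additional targets remain possible, so also test comparable material lacking the protein.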